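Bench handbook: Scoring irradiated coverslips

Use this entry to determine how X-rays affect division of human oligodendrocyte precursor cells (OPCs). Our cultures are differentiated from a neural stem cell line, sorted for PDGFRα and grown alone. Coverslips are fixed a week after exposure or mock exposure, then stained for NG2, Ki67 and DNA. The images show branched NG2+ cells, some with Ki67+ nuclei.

1. **Use the existing stain.** Irradiated brain sections need Iba1 exclusion because dividing microglia can be branched and NG2+. These cultures come from neural stem cells, which do not generate microglia, so that exclusion is unnecessary.

2. **Divide NG2+/Ki67+ cells by all NG2+ cells.** This gives the cycling fraction while allowing for differences in cell density.

3. **Compare exposed and mock-exposed cultures across independent preparations.** Fields from one coverslip are not independent replicates. Report the result as OPC proliferation, without adjustment.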